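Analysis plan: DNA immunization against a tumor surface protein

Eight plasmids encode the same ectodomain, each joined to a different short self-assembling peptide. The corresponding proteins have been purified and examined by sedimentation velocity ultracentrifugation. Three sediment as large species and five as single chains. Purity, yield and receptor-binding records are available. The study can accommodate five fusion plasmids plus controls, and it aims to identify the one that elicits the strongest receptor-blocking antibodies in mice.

Sedimentation reports association in a purified solution, which need not predict the immune response to protein made in tissue. An apparently monomeric fusion can substantially outperform unfused antigen. We will therefore set no minimum sedimentation coefficient.

Eligibility will depend only on purity, absence of precipitation, adequate yield and preserved native binding. Monomeric fractions will be retained.

To seek avidity that sedimentation may miss, we will immobilize receptor for surface plasmon resonance. Fusions and unfused ectodomain will each be injected at 200 nM for two minutes, followed by fifteen minutes of dissociation, in six replicates. We will plot ln(R/R0) against time, with R0 the response at the onset of dissociation and R the response thereafter. The slope estimates −koff for simple binding. Slowing beyond replicate scatter will count in a construct's favor, and its absence will exclude none.

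If animals allow, comparably labeled fusion and unfused proteins will be injected into opposite footpads. Popliteal node signals will be compared within animals over at least 72 hours, because a first-day deficit can become a later advantage.

The five groups will include apparent monomers. Allocation will draw on these measurements, previous evidence of peptide assembly and diversity of peptide class. Ties will go to small or shielded scaffolds, which are less likely to draw their own antibodies.

The primary outcome will be receptor-blocking titer relative to a plasmid encoding unfused antigen with identical boundaries, matched for dose, delivery and any adjuvant. Antigen and anti-scaffold titers will be secondary outcomes. We will also measure expression, since it can contribute to differences between plasmids.

Evidence that dissociation or retention predicts immunogenicity is sparse. We will plot each, along with size, against the primary outcome and report these relationships as exploratory.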